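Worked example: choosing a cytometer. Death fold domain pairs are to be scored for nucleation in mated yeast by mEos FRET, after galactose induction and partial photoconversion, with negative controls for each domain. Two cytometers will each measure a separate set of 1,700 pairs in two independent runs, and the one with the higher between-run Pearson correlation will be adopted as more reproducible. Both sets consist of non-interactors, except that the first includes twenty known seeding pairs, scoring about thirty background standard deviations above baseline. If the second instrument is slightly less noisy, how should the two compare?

Let's ask what each number responds to. FRET reports mEos molecules packed close together, so a non-interacting pair gives us baseline plus noise. Pearson correlation then reports how much of the spread among pairs repeats between runs. We can write it as true between-pair variance divided by the sum of that variance and the noise variance.

For the first cytometer, we set the background standard deviation to one. The positives make up 20 of 1,700 pairs, or about 1.2%, and sit 30 units up. They contribute a variance of 0.012 × 0.988 × 900, or about 10.5. Our expected correlation is therefore 10.5/11.5, roughly 0.91, and it comes from just twenty points.

For the second, we have no positives, so plotting one run against the other gives a round cloud. Its correlation should be near zero, with sampling scatter of about 0.025. Making the instrument slightly quieter shrinks the cloud without stretching it along the diagonal. If we removed the twenty seeding pairs, the first instrument would look just the same.

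Could something else give a repeatable signal among non-interactors? Expression differences or self-assembly of individual domains might, although the per-domain controls should remove much of that. Any remainder would lift the second correlation above zero, but to reach 0.91 it would need a standard deviation of over three times the noise. That is unlikely for a corrected baseline.

So we expect about 0.9 for the first cytometer and near zero for the second, and the rule would pick the noisier instrument because of the samples it was given. We should instead run the same cultures on both, including the seeding pairs and some weak positives, and compare the standard deviation of between-run differences relative to the separation between positives and negatives. On that comparison, the second should come out slightly ahead.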